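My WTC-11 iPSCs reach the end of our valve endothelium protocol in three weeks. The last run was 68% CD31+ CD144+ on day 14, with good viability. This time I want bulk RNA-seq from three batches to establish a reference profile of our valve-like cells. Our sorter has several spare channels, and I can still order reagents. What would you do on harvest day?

Add LEPR and CLDN5 to the stain, and collect the LEPR+ CLDN5− cells from your live CD144+ singlets. That enriches for endocardium, valve included, and removes the CLDN5+ vascular cells likely hidden in your 68%. Left in at one cell in four, they would triple the apparent level of a gene expressed ninefold higher in vessels. Don't order NPR3 for this, since it picks out chamber endocardium and leaves valve cells behind.

Use the three weeks for a practice sort, as the approach has only been shown with one line and protocol. Buy antibodies to extracellular epitopes, and make sure unfixed vascular cells stain for CLDN5, because clones against its tail cannot reach their target.

On the day, place gates with fluorescence-minus-one controls and keep each batch's CLDN5+ cells too. By qPCR, both fractions should have CDH5, with LEPR and ADGRG6 higher in yours, and CLDN5 and PDGFB much lower. Chamber cells also pass this gate, so name the reference endocardial-enriched until you compare it with primary valve cells.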